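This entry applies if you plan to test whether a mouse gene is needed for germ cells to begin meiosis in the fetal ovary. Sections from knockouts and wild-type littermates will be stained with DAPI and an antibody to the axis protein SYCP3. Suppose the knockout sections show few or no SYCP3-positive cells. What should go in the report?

Check entry by independent features before reporting a block. An axis stain can be undetectable in cells that have entered meiosis, as occurs in a nematode RNA-regulator mutant. Whether your knockout behaves that way is unknown, and SYCP3 staining alone cannot tell you.

Begin with the littermate sections processed in the same batch. If they also lack signal, correct the staining or the choice of stage.

If they stain well, use a germ cell marker such as DDX4 to confirm that the knockout contains germ cells and that antibodies reach them. Examine those cells by DAPI for meiotic chromatin. Then stain for a separate meiotic event, trying DMC1 foci first and confirming that they are visible in the littermates.

If a population of cells has both meiotic morphology and the second marker, report entry without detectable SYCP3. If the features conflict, hold the call and try a further marker. Report a failure to enter at this stage only when germ cells are present, keep their premeiotic appearance and lack both meiotic markers.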